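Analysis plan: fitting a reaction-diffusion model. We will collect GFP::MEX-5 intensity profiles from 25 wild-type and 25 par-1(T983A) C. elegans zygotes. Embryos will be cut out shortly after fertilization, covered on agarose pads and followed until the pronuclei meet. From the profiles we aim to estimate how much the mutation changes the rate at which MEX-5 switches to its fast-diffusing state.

Fitted rates inherit any mounting artifact, and this mutant can behave inconsistently under a coverslip, perhaps from squeezing during polarization, perhaps from early dissection. We will therefore compare early and late mounting of both genotypes, with and without spacers, at pronuclear meeting. Late means that the maternal pronucleus is already migrating at coverslipping, beyond merely being visible. We may report rates "under the stated mounting conditions," but calling them artifact-free would overreach. If early mounting changes the mean or spread, we will fit late-mounted profiles, provided pads and spacers agree for those.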